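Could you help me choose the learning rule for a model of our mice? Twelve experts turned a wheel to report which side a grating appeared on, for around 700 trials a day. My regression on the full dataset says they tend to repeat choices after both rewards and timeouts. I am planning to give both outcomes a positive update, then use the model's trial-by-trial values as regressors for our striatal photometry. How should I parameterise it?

Settle the sign of the error update first. Mice that temporarily stop watching and keep turning one way generate many repeated errors, which can outweigh switching during attentive periods. Your photometry regressors would inherit that mistake.

1. Look for positive error weights that barely decline over seven lags, and repetition that increases with consecutive errors.

2. Fit a GLM-HMM, which infers hidden states with separate logistic choice rules. Use contrast and bias inputs and several starts, choosing among one to four states by held-out session likelihood.

3. Label states with steep psychometric curves and few easy mistakes as engaged. Assign trials at posterior probability above 0.8, then vary that cutoff.

4. Refit your regression separately for engaged and disengaged trials, preserving the original lags, and recheck both warning signs.

5. Run simulated mice with state changes but no history effects through the same pipeline, since discarding repetitive runs can manufacture switching.

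Base the update on the engaged weights, judged against that null. Reversal has been shown in only one task, so accept whichever sign emerges.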